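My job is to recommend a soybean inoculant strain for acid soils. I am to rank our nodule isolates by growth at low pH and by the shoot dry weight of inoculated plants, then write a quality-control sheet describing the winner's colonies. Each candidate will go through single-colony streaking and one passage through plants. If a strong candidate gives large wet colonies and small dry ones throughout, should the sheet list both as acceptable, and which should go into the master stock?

The ranking only means something if each candidate is one organism, so I need to settle that first. It would be easy to list both appearances because they survived purification. But a soybean nodule isolate can hold two distinct bacteria through repeated single-colony picks, and both can return from nodules even when one cannot nodulate alone. I could end up crediting the nodulating strain with its companion's acid tolerance.

I will treat any such candidate as a suspected mixture. Vortexing in sodium deoxycholate has succeeded in practice after ordinary purification failed. Without a direct comparison I can't say that the detergent is essential, so I will run plain buffer alongside.

First I will try several dilute deoxycholate concentrations and choose one that both types survive. Otherwise I could kill a partner, perhaps the useful one, and mistake that for separation.

Next I will restreak part of one colony as a control and divide the rest between buffer with and without detergent. Both tubes get five minutes on the vortexer at maximum speed. I will spread dilutions and give the plates at least a week. Then I will replate several colonies of each type and compare their BOX-PCR fingerprints.

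Losing a type only in detergent means repeating with less. If buffer alone does the job, I can drop the detergent. Stable types with matching fingerprints would suggest variants of one strain. If colonies keep giving both types, I will record purity as unresolved and hold the candidate back, since I may simply have failed to disperse it. To call it dimorphic, I would need genetically matching forms descended from one cell verified under the microscope.

If the types breed true and their fingerprints differ clearly and reproducibly, I will identify each line, repeat the pH and plant measurements on each, and choose the master stock from those results.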